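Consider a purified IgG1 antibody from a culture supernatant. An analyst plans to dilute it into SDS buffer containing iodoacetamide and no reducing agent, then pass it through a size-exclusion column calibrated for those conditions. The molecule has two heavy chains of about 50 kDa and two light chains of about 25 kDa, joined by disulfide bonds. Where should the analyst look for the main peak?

The main peak will be the whole antibody, at about 150 kDa. Assembled size can mislead when a complex depends on fixation to hold it together in SDS. In U2OS cells treated with 6% formaldehyde for 30 minutes, for example, 28S mitoribosomal proteins and most Complex I proteins still elute as monomers. The antibody's chains, however, are already covalently joined, and this buffer leaves their disulfides intact. No crosslinking step or test of fixation is needed. Set the collection window around the position of intact IgG and run the sample.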